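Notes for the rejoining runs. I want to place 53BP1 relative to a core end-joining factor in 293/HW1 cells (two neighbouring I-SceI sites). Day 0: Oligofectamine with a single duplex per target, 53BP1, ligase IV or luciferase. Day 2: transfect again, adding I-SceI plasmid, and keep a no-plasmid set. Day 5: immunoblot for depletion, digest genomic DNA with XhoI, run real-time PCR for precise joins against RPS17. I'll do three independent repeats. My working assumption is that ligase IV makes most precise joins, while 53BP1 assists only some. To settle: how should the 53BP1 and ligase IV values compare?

It helps to trace a molecule from cutting to PCR. I-SceI has to cut both sites, the intervening piece drops out, and the outer ends meet. Uncut or singly cut and resealed copies keep that piece, so XhoI cutting within it should suppress their amplification, with your no-plasmid set showing what survives. Ends that are trimmed or left open escape a precise-junction assay. RPS17 corrects for DNA input, but not for I-SceI delivery, so a substantial difference in expression between knockdowns could mimic a repair defect. With the same cells and transfection mix, I wouldn't expect that to reverse the order, and you can check I-SceI on the day 5 blot.

A precise join can also restore an I-SceI site and be cut again, so you are counting the joins that remain on day 5. That can compress differences, as can residual ligase IV, since a little enzyme goes a long way. To erase the ranking, though, ligase IV would have to remain nearly sufficient while losing an accessory factor had an equal effect. With good depletion, a raised floor is the likelier result.

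A single duplex could also silence something unintended. To upset the comparison, the 53BP1 duplex would have to impair joining as much as depleting the main ligase does, which is possible but unlikely. It matters more for attributing a small decrease specifically to 53BP1, and a second duplex or resistant rescue would secure that claim.

On your assumption, expect luciferase highest, 53BP1 intermediate and ligase IV lowest, with the no-plasmid samples near background. After subtracting background and setting luciferase to 1, ligase IV should fall substantially without reaching zero, while 53BP1 should fall less, perhaps only slightly. That would fit a supporting role for 53BP1, although showing that it acts through ligase IV would take a double depletion.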